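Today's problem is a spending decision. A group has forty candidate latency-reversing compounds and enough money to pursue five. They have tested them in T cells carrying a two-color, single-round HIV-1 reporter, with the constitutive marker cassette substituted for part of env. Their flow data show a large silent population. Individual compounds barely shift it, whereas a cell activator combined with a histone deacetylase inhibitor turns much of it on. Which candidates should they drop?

Retest before dropping any, using an env-disabled reporter with the cassette downstream of the second tat and rev exons. Giving up Nef is worth it here. You see, their insertion falls within the tat/rev intron and can leave too little of either protein. A useful drug may then fail because the reporter can hardly respond. That impressive combination offers no reassurance, since it can largely bypass a Tat shortage.

Would this happen in every backbone? We don't know, and laboratories have had differing results. So transfect each reporter beside its parent, measure tat/rev RNA relative to gag, and try PMA with ionomycin on transduced cells. If RNA and response are both low, suspect the vector and see whether supplying Tat rescues it.

Remember also that adding more inoculum leaves proportionally fewer latent cells. Titrate the two reporters and compare them at matching total infection. Then divide one validated culture among the compounds, calculate double-positives over all marker-positive cells, and rank the gains above vehicle. Now you can choose your five.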